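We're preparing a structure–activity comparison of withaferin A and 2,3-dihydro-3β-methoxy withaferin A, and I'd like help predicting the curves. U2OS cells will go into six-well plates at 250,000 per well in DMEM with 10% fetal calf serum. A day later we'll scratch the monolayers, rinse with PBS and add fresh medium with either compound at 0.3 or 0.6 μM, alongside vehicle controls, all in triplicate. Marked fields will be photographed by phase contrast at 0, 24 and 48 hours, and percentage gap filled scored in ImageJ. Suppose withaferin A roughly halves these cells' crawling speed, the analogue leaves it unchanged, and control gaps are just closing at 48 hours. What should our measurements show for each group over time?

Let's ask what separates treated wells from vehicle wells besides crawling speed. Medium, solvent and rinsing are shared, and normalising each field to its starting gap works provided scratch widths are similar. Toxicity would not cancel, because withaferin A is a reactive compound that can kill cells. To dominate closure, though, it would have to disable or detach a substantial part of the sheet. These submicromolar doses in 10% serum make that less likely, although some stress at 0.6 μM by 48 hours is plausible. We would see rounding or thinning in our photographs.

Division doesn't cancel perfectly either. Controls can divide once or twice in 48 hours, and withaferin A may slow that. This would widen the difference somewhat, especially late, without changing the ranking, so 24 hours gives us the cleaner migration comparison. Our seeding is also light, at roughly 26,000 cells per square centimetre, so we should confirm confluence before scratching, but all groups start alike and we already have the control closure time.

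With roughly steady edge movement, we expect vehicle wells to show 0% filled at the start, about 50% at 24 hours and nearly 100% at 48 hours. The methoxy analogue should overlap vehicle at both doses. Withaferin A should give roughly 0%, 25% and 50%, leaving an obvious gap. Because controls only just close at the last time point, the ceiling hides little of the difference. The 0.6 μM curve may lie below the 0.3 μM curve, although the assumed halving doesn't specify a dose response. That pattern would fit the loss of activity expected when methoxy addition removes the reactive double bond of the A-ring enone.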